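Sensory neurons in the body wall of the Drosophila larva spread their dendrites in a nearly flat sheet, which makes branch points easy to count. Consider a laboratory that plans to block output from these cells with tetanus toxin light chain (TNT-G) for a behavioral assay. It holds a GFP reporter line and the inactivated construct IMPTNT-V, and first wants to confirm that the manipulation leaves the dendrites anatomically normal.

The customary check compares TNT-G with IMPTNT-V and takes agreement as proof of normal anatomy. Yet agreement shows only that the two resemble each other. The inactivated protein may have residual activity and can slightly change branching, so both arbors could be abnormal.

Normal anatomy must be defined by larvae expressing the reporter alone. Rear them with the two toxin genotypes, matching driver and background, and count the same cell in the same segment. Then calculate three differences between means, each with its confidence interval. TNT-G minus reporter-only measures the full departure from normal. IMPTNT-V minus reporter-only measures the disturbance caused by the control. TNT-G minus IMPTNT-V measures the further effect of the active protein.

Declare branching preserved only if the first interval excludes changes that would matter to the assay. Apply the same standard to the second before calling the control inert.

Gross defects can show up without the extra group, but subtle ones may not. Because the control's effect is known from just one interneuron, its size in sensory cells has to be determined directly.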